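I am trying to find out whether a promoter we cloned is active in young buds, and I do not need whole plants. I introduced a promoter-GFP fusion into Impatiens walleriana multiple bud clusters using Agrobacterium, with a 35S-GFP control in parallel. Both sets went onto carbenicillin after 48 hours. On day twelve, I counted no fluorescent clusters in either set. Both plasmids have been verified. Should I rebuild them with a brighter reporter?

Keep your constructs. With the constitutive control dark too, you have learned nothing about the promoter yet. The likeliest fault is the 48-hour co-culture, since these buds express introduced GFP well only after about six or seven days with Agrobacterium.

First, inoculate fresh clusters with each construct for 30 minutes and remove all free liquid.

Second, give them six days at 24°C in the dark before any carbenicillin. To make that safe, use ten clusters per 100 mm dish on filter paper alone, dampened with about 40 µL of inoculation medium. Paper this dry can suppress overgrowth for up to ten days, but inspect it for drying and slime.

Third, count on day twelve again, including uninoculated clusters to judge autofluorescence. Expect roughly a third of the 35S clusters to light up. Interpret your promoter only once that control works.

Support for the exact timing is thin. If the control stays weak, try it at three, five, six, seven and nine days with your strain before recloning anything.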